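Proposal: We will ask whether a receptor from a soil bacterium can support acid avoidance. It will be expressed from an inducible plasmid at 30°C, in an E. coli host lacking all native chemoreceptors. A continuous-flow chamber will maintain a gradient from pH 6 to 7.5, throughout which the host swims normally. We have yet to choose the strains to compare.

Review: Acid damage might be the first objection, but the cells swim normally across this range.

Judging one component by overall behaviour can mislead when something else supplies that behaviour, much as a lipid anchor keeps a poorly assembling lamin at the nuclear rim. In Helicobacter pylori, overlapping receptors let single mutants keep fleeing acid, so assignments need combined deletions. They also need a sustained gradient, since a bolus can implicate the wrong receptor, probably by acidifying the whole chamber.

Masking requires another receptor, however, and this host has none. The flow already keeps the pH profile steady.

Use the ordinary comparison of receptor plasmid against empty vector. Induce both alike, and film their distributions in three independent cultures. If only the receptor-bearing cells move away from the acidic side, credit that receptor with supporting avoidance. No further deletions are needed.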